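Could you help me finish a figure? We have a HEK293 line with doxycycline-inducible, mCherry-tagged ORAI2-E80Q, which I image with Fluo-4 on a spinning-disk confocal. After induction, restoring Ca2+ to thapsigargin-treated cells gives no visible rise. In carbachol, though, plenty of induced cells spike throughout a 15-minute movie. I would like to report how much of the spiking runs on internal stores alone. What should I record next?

Repeat the carbachol movies with 5 µM Gd3+ as a zero-entry reference before assigning any spiking to stores alone. A pore mutant can flatten the add-back while only partly inhibiting oscillations, probably because influx too small to see still replaces the Ca2+ lost with each spike. Fluo-4 on a confocal has a detection limit too.

1. In 2 mM Ca2+, adjust carbachol from about 10 µM until most uninduced cells oscillate. Record uninduced, induced and Gd3+-treated uninduced cells in the same session, keeping mCherry brightness comparable among induced dishes.
2. Give induced cells 5 µM Gd3+ as well. This is the deciding experiment. If their spiking stops, residual entry was probably supporting it. ORAI triple knockouts, if you have them, should fire a few spikes at most and show no further inhibition by Gd3+.
3. Finish the Gd3+-free movies with thapsigargin, so that you can pair each cell's spiking with its maximal entry.
4. Score cells as oscillating (repeated spikes returning to baseline), plateau (at least 25% of the first peak for five minutes) or nonresponding (one spike or none). Give fractions per dish and frequency among oscillators. You need both, since lowering entry can turn plateaus into oscillations.
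5. Where spiking fades, repeat in 1 mM Gd3+, which blocks extrusion as well as entry. Restored spiking indicates that release and reuptake still work.

Describe the block as complete only if induced cells behave like the zero-entry reference in carbachol. If they outlast it and then stop in low Gd3+, report partial inhibition. That would not mean your construct had failed. The small influx has been inferred rather than measured, so let your own Gd3+ comparison settle the figure legend, and assay any downstream response separately.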